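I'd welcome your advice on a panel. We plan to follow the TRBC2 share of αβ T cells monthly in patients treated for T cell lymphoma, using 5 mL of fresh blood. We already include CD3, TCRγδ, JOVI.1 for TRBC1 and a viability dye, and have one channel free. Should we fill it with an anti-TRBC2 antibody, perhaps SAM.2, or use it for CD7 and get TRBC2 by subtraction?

Subtraction identifies a cell by the signal it lacks. That works while there is only one way to be negative, but a cell also looks negative when it stains poorly or has lost the target altogether, and all such cells get credited to the other category.

Your patients offer both possibilities. Tumour cells may display neither chain, and TRBC1 staining alone can produce spurious dim subsets even without T cell cancer. You could overstate TRBC2, or assign it to a tumour that doesn't display it. Subtraction is a fallback for healthy cells with two clean TRBC1 peaks.

Give the channel to anti-TRBC2, but choose the clone by how well it separates cells, because a weak one errs in the opposite direction. SAM.2 can undercount, at least in indirect staining, whereas JX1.1 and KFNM can separate clearly. Reports from different labs are mixed, so check your candidate in the format you will use.

Before the first patient, co-stain several healthy donors and gate live, single CD3+TCRγδ− lymphocytes. Make sure that JOVI.1 is no dimmer in the full panel. You should see two distinct clusters, around 1–2% double positives and no more than about 3% double negatives, with direct and subtracted values a few points apart at most. Then report patients' TRBC2+ cells out of all αβ T cells. Keep the double negatives in that total, since dividing by single positives won't repair an undercount.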